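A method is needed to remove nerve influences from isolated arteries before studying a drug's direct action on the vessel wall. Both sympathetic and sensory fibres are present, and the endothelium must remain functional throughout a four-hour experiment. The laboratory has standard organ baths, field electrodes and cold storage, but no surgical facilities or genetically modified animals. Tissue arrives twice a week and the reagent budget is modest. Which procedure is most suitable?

I would use acute chemical treatment in the bath, combining capsaicin for the sensory fibres with guanethidine for the sympathetic fibres. Both are inexpensive, but protect the endothelium with a little CGRP(8-37). In rat mesentery, the CGRP that capsaicin releases can suppress endothelial nitric oxide (NO) production for hours, while prostanoids and hyperpolarisation keep acetylcholine relaxation looking normal. Other arteries may differ, so check yours.

After equilibration, record responses to phenylephrine, acetylcholine and field stimulation (try 2 to 16 Hz with 0.3 ms pulses, at a voltage whose effects are blocked by tetrodotoxin). Add guanethidine at 5 to 10 µM for 30 minutes, then preconstrict and stimulate again to reveal any sensory relaxation. Add 300 nM CGRP(8-37) from 15 minutes before and throughout capsaicin (1 µM for 20 minutes, ethanol at or below 0.1%). Wash repeatedly for 30 minutes, because capsaicin itself affects smooth muscle. Keep guanethidine in the Krebs throughout.

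Confirm that stimulation produces neither contraction at rest nor relaxation under tone, and that a second capsaicin challenge at 1 µM does little. A spare ring should relax to CGRP, confirming antagonist washout. Repeat the stimulation and acetylcholine checks at four hours, alongside a vehicle-treated ring from the same artery. Check NO separately in companion rings, before capsaicin and at dosing times, using acetylcholine with 10 µM indomethacin and 70 mM KCl (replacing sodium). Reduced relaxation despite a normal NO donor response indicates lost endothelial NO.

Guanethidine blocks nerve-evoked release but leaves the terminals in place. If the test drug might displace noradrenaline as tyramine does, use 6-hydroxydopamine instead, at about 300 µg/mL for two 10-minute exposures. Prepare it immediately before use in unbuffered saline solution with glutathione at about pH 4.9, since it oxidises rapidly. Allow recovery, then verify loss of the tyramine response and preserved acetylcholine relaxation. Both treatments can increase noradrenaline sensitivity by impairing uptake, so match preconstriction between groups.

Tetrodotoxin at 0.3 to 1 µM is sufficient if only action potentials matter, but it misses transmitter release triggered directly at the terminals. Cold-storage denervation takes several days and can impair the endothelium, so it is a poor fit here. Use tissue on the day of delivery or after one night in Krebs at 4 °C.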